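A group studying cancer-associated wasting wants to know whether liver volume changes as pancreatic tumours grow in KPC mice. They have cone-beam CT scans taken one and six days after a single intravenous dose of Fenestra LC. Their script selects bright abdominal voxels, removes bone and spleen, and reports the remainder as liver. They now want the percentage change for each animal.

The pancreatic tumour must be excluded before that percentage is calculated. A threshold counts sufficiently iodine-rich tissue wherever it lies. Fenestra LC targets liver, but it also collects slowly in fibrotic KPC tumours that show no early enhancement. Some regions reach liver brightness within 24 hours.

The script therefore reports M = L + pT, where L is liver volume, T is tumour volume and p is the fraction of tumour above threshold. Between scans,

ΔM = ΔL + p₆T₆ − p₁T₁.

The tumour terms need not cancel. The mass may grow, and its enhancement, still present on day six, becomes strongest at the edge. An unchanged liver could thus appear to swell or shrink. Raising the threshold cannot fix this, because the intensities overlap.

Instead, outline the complete patchy mass on each scan by its shape and location, guided by ultrasound. Remove those voxels from the liver mask, then calculate 100 × (L₆ − L₁)/L₁.

The sparse, qualitative evidence gives no standard value for p. Verify uptake by scanning dissected tumour with liver, spleen and kidney.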